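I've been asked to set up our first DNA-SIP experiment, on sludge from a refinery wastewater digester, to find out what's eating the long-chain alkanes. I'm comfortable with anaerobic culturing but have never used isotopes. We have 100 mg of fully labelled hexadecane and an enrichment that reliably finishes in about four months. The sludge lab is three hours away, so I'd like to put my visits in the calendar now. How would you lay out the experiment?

Book later visits for the labelled bottles, because methanogenic cultures can take around half as long again on fully labelled hexadecane. Yours may not, but shared dates risk too little labelled DNA and mismatched growth stages.

I'd run nine labelled bottles and nine matched ones with ordinary hexadecane, harvesting three of each at three stages. Use 50 mL of culture and 10 mg (13 µL) of hexadecane per bottle, leaving 10 mg spare. Add three substrate-free bottles for background methane, and inoculate at 20 to 30% from enrichment that has exhausted its last feed.

Each bottle should make up to 12 mL of methane. Harvest each treatment at 25% of that, when label should be mostly in the primary degraders, at 50%, and at 80 to 90%, when labelling is strongest but includes cross-feeders. Pencil in these visits:

- On day zero, set up and freeze some inoculum.
- Around weeks 7, 11 and 16, harvest controls.
- Around weeks 11, 16 and 25, harvest labelled bottles, or alongside the controls if they keep pace.
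- Keep weeks 20 and 32 in reserve.

Ask someone there to measure methane weekly so you can confirm each trip. Otherwise, keep those dates, measure methane at harvest, and pair bottles by conversion. Better still, incubate the bottles in your own lab if you can, and travel only once.

Freeze pellets at minus 80 °C. Spin a few micrograms of DNA in CsCl at about 1.725 g/mL, collect 12 to 14 fractions, and sequence 16S, looking for taxa that shift denser than in the matched unlabelled controls. Carbon-13 isn't radioactive, but gradients take practice, so rehearse on unlabelled DNA while you wait.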